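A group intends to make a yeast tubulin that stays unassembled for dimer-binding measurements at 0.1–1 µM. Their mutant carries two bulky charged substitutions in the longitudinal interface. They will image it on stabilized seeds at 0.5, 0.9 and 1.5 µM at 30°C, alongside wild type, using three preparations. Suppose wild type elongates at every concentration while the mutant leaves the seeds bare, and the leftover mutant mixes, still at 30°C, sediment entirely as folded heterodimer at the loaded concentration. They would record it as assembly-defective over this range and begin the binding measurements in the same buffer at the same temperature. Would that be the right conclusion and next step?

Bare seeds alone could mean poor seeds, unsuitable buffer or dead protein. Here, wild type elongates alongside the mutant at every concentration, so the seeds and conditions support growth even at 0.5 µM. Agreement across three preparations also makes a purification accident unlikely.

Could the mutant have failed to grow because too little usable protein remained in solution? Aggregation, dissociation or loss to tube walls might do that. However, the leftover assay mixes sediment entirely as folded heterodimer at the loaded concentration, which excludes substantial loss by those routes. Because they stayed at 30°C, there was also no cooling step to dismantle assemblies before they could be detected. The same result argues against small oligomers that microscopy would miss but that would complicate a binding curve.

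Does the tested range cover the intended one? The top concentration of 1.5 µM exceeds the planned maximum of 1 µM. The measurements will extend below 0.5 µM, but dilution disfavours polymerization, so assembly should not appear at 0.1 µM when it is absent at fifteen times that concentration. Keeping the buffer and temperature unchanged removes the other obvious ways for the behaviour to shift.

What might still be hidden? A few mutant dimers could bind seed ends through their intact longitudinal face and stop there, below the imaging limit. That would still be an assembly defect, and it would not affect measurements on free dimers without seeds. The mutant might also polymerize at much higher concentrations, but the group makes no claim about those. Finally, the substitutions could change the affinity of a partner that contacts that surface. Nothing stated suggests such an overlap, and it would not alter the finding that this protein stays unassembled.

The evidence would support the conclusion as they have worded it, under the conditions in which they will use the protein. They should record the mutant as assembly-defective over this range and begin the binding measurements.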